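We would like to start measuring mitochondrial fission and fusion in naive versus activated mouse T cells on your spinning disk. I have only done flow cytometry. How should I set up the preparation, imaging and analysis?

Start with fixed cells to compare mitochondrial shape, then add live imaging, since snapshots cannot distinguish more fission from less fusion.

Isolate naive cells by negative selection and activate some for 24 to 48 hours with plate-bound anti-CD3 (5 µg/ml) and soluble anti-CD28 (2 µg/ml), checking CD44 and CD69 by flow. Settle 200,000 cells per well in poly-D-lysine-coated, eight-well #1.5 glass chambers for 15 minutes at 37 °C. Fix in warm 4% formaldehyde for 15 minutes, permeabilise with 0.1% Triton, block, and stain with anti-TOM20 and DAPI. Include a fragmentation control of 10 µM CCCP for 30 minutes.

Use the 100x oil objective and take whole-cell stacks at 0.2 µm steps. As with flow voltages, keep settings constant and avoid saturation. Collect 30 to 50 cells per condition from at least three mice, choosing them on DAPI.

Measure object number, volume and branch length in 3D with Fiji's Mitochondria Analyzer, checking masks against images. Activated cells are much larger, so normalise counts to mitochondrial volume, and treat mice as your replicates. If the naive mitochondria are round dots, don't read a loss of roundness alone as fusion, since budding during fission can also cause it.

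For live imaging, load 50 nM MitoTracker Green for 20 minutes, wash, and take low-power stacks every five seconds for five minutes at 37 °C. If crowding hides individual events, photoconverting mito-Dendra2 gives a clearer fusion assay.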